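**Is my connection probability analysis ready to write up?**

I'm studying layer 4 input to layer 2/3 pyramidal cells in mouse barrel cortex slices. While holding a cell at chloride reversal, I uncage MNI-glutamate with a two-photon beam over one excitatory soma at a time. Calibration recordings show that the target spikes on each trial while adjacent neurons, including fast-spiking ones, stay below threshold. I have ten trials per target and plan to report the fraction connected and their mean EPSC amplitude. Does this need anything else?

**Best answer:** Your plan is fine as it stands.

The thing I checked for is a bias that affects one-photon mapping. A UV flash excites a whole cluster of neurons, including parvalbumin interneurons, which fire early and can keep the excitatory cells around them from spiking. Those maps read low by different amounts in different layers, and the remedy is to silence the interneurons with halorhodopsin during each flash.

You, however, stimulate a single soma with two-photon excitation, and your calibration shows that the target fires while its neighbors do not. There is no competing volley of inhibition to remove the presynaptic spike, so adding an opsin would gain you nothing.

Go ahead and average the trials for each target. Call it connected when EPSCs follow at a consistent latency more often than spontaneous events would explain, excluding direct responses to glutamate. Divide connected targets by tested targets, and give the mean amplitude among connections. Report the distances between cells too, and mention that slicing severs some axons.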